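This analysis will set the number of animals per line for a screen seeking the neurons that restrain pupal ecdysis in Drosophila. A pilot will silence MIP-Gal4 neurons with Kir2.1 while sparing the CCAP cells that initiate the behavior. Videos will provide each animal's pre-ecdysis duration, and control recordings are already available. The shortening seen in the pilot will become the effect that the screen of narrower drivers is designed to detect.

Most people would run the pilot with CCAP-Gal80. However, that line incompletely represses MIP-Gal4 in the initiating neurons of abdominal neuromeres 1–4. Residual silencing should oppose the shortening, by an unmeasured amount, and halving the apparent effect would quadruple the calculated sample size.

We will therefore base the pilot on Pburs-Gal80, with Burs-Gal80 as confirmation. Both use genes co-expressed in those neurons and suppress this driver there.

Because that preference rests on qualitative larval staining, we will first stain UAS-mCD8-GFP versions at pupal ecdysis, segment by segment. A genotype qualifies if the CCAP cells in neuromeres 1–4 lack GFP and the targets retain it. The CCAP/MIP cells of neuromeres 8–9, mapped as lacking bursicon, will count among the silenced candidates.

We will then time qualifying genotypes, animals without Gal80, and parental controls. For 80% power at a two-sided 5% level, each group needs about n = 16s²/d² animals, where s is the standard deviation and d is the shortening relative to parental controls. Correcting for multiple lines will raise this number.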